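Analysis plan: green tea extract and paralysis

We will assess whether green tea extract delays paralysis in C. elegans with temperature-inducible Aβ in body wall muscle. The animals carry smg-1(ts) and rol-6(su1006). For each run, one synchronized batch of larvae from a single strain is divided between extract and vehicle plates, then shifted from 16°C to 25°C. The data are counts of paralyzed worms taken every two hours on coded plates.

Compare extract directly with vehicle in each run by calculating T50(extract) − T50(vehicle), where T50 is the time to 50% paralysis. Report the mean difference and its uncertainty across at least three runs.

The Roller marker can imitate protection when the control is an intestinal GFP strain, because Rollers paralyze later with the same Aβ construct. Here both groups come from one strain and already share their marker. No additional reference strain or adjustment is needed, and a reproducible positive difference means that the extract delays paralysis.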